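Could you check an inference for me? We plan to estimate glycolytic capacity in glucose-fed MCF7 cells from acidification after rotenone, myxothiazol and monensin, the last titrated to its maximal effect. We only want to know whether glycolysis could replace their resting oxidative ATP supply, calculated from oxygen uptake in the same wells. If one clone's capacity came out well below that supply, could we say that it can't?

Most people would ask whether you were driving glycolysis hard enough, but your titration addresses that.

You are also assigning a whole signal to one process, which inflates the estimate whenever something else contributes. Sludge tests can exaggerate biodegradation in this way, by counting all vanished carbon as eaten when some has probably just stuck to surfaces. In your assay, MCF7 cells given no sugar can still register about 15–18% of the glucose capacity, so your figure may well be generous.

That could mislead you if you were claiming that capacity was sufficient. But if even a generous estimate falls short, removing background only widens the gap, and the oxygen measurement is untouched by stray acid. Run the plate as planned, with the usual corrections. Given that result, you can conclude that glycolysis cannot replace this clone's oxidative supply under your assay conditions.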